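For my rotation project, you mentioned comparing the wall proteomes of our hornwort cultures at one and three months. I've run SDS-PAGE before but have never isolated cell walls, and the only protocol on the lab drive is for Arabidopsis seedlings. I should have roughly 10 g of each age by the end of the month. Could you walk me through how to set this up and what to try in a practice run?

I'd adapt the Arabidopsis protocol, isolating walls in dilute acidic buffer and eluting their proteins with salt. Aim for at least three independent cultures per age, about 3 g fresh weight each. Rinse off the medium, blot, weigh and freeze at −80°C.

Practice on 3 g of spare tissue, ideally from each age, keeping everything cold:

- Grind in liquid nitrogen, then blend in 50 mL of 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose and protease inhibitors. Include 0.3 g PVPP and 5 mM fresh ascorbate, since hornworts are rich in phenolics.
- Check breakage under a microscope, because intact cells carry contaminants through every wash.
- Spin at 1,000 g for 15 minutes, then repeat in buffered 0.6 M and 1 M sucrose.
- Wash on 25 µm nylon mesh with about 500 mL of acetate buffer to remove all sucrose, then freeze-dry and weigh.
- Extract twice with buffered 0.2 M calcium chloride and twice with 2 M lithium chloride, using about 3 mL per 100 mg of walls for 30 minutes each.
- Pool, desalt and concentrate in a 3 kDa centrifugal filter, then measure protein.

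Run the extract beside total homogenate on a gel. You want a distinct pattern with much less Rubisco at 55 kDa. Around 10 to 20 µg per replicate is ample for most mass spec facilities.

If mucilage prevents pelleting, increase the buffer volume and spin harder. Green walls usually need more grinding and washing. If yield is low, pool more cultures within each replicate, or boil the residual walls in SDS, accepting more intracellular contamination.

If the prep turns dark brown, phenolics are oxidizing, and desalting won't clear them. Start again with 10 mM TCEP, a reductant that works in acid, and 20 mM DTT alongside the PVPP, readjusting to pH 4.6 before adding tissue. This limits browning in Marchantia, where DTT alone fails, but check it on a little of your older hornwort first.

For the real comparison, use one buffer recipe and process both ages together in every batch so that prep day cannot masquerade as age.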